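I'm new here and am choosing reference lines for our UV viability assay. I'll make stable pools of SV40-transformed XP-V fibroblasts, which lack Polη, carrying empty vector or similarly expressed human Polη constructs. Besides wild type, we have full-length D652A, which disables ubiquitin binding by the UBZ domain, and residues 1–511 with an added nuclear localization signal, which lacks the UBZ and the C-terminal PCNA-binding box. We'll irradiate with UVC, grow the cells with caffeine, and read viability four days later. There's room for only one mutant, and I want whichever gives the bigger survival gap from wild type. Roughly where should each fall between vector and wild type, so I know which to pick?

The scale runs from empty vector at zero to wild-type rescue at 100%. Caffeine weakens the checkpoint response on which Polη-deficient cells depend, widening that window, while SV40 transformation blunts p53 in every pool alike. Neither obviously favors one mutant. Similar expression removes abundance as an explanation, and pooling averages out integration sites.

Counting lost motifs suggests that the truncation should be worse, but what it retains matters more. Residues 1–511 contain the whole catalytic domain and also internal PCNA-binding sequence, including a motif near residues 437–444. The added localization signal restores the nuclear entry that would otherwise be lost with the tail. This construct is therefore a nuclear, active polymerase that can still engage PCNA. It may form foci poorly, but survival over four days requires only enough dimer bypass, which a stably expressed transgene can supply without visible accumulation.

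D652A also carries more than its name suggests. It keeps the entire regulatory tail, with its partner contacts and modification sites, while losing the ubiquitin binding that helps that tail position the enzyme at monoubiquitinated PCNA. A disabled domain within an intact tail need not behave like a deletion. The full-length protein risks being held in unproductive interactions, whereas the short one escapes that regulation. Its intact catalytic domain and PCNA contacts should still give partial rescue. This argument favors a larger defect for D652A, although it cannot fix the size, and high expression could compress both gaps.

Pick D652A. Expect it roughly halfway between vector and wild type, with 1–511 plus the localization signal close to wild type, at perhaps 80–100% of full rescue. Confidence in that order is moderate, and the percentages are rough estimates.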